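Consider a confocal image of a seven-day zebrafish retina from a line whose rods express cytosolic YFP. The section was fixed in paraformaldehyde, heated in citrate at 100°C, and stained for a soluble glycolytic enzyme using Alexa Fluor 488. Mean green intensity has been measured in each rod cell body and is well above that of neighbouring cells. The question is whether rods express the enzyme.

Each green measurement sums all the light passing the filter:

G = A + B + sY.

Here A is primary-dependent staining, B is background, Y is the original reporter brightness, and s is the fraction surviving treatment.

Reading G − B as enzyme assumes that s is zero. That can hold for GFP, but YFP can stay bright after boiling, and even after lithium borohydride. A bright rod is therefore compatible with A = 0. Subtracting neighbouring cells fails because they have no Y, and shape is no guide because both proteins fill the cytoplasm.

In far-red, YFP contributes essentially nothing, which leaves R = A + B for that channel. So detect the enzyme with Alexa Fluor 647, measure B in no-primary rods from the same line, and accept expression only where R clearly exceeds it.

No general value of s is established, and laboratories' findings conflict. Check yours by imaging unstained sections before and after treatment at the staining exposure. Green becomes usable only when treated rods match those of a treated non-transgenic sibling.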